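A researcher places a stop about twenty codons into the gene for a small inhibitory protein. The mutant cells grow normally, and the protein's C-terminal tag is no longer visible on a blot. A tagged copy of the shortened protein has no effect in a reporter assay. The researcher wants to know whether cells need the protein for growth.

**Do these observations establish a null?**

No. The blot misses the untagged peptide, which may be fully active even when a small tag would disable it. How commonly this happens is unknown.

**Which comparison reveals surviving activity?**

Assay the exact untagged allele beside wild type, an empty control and a null making no peptide. Using normalized signals, calculate (null − mutant)/(null − wild type). Near zero supports loss, while near or above one indicates retention.

**When can the protein be called dispensable?**

It is dispensable under the tested conditions if cells making no peptide also grow normally.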